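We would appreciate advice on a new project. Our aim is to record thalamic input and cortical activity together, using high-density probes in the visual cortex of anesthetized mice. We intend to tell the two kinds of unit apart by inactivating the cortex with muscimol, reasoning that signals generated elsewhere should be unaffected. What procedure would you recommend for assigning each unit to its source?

Plan for the incoming axons to slow down considerably. With a large cortical dose in this preparation, their mean rate falls by around 80%, while local neurons go almost completely quiet. If you insist on unaffected firing, you will call genuine axons cortical. The effect is not consistent across labs, so use your first sessions to check it.

1. Choose candidates before looking at drug responses. Preserve clusters that are small, have several peaks or extend widely, provided they pass quality control. Build each mean waveform from up to 50,000 spikes, compensate for sampling offsets across channels and limit the display to 5 µV. The signature is a second peak over 1 ms long on more than 10 Neuropixels 1.0 channels.

2. Measure starting rates for both the candidates and the ordinary somatic units around them. A vehicle control helps separate the drug's effect from that of the injection.

3. Give 100 nL of 2.5 mM muscimol in the cortex adjacent to the probe. Look again after about 5 minutes, and repeat if the somatic units have not quieted.

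4. Read the two groups together. Candidates that retain some activity when the somatic units have nearly none are putative axons. So are candidates that retain all of it, in which case your preparation does not show the drop. Silence in both groups, or activity in both, gives no answer and calls for a review of dose and spread.

5. Test the source directly wherever possible, since the two groups can overlap at the level of single units. During continued cortical suppression, deliver 100 nL of 100 µM tetrodotoxin to the dorsal lateral geniculate. If a unit keeps going, consider another origin or a misplaced injection.

Assign a candidate to the thalamus when that last step virtually abolishes its remaining activity, and use the label "putative" for those you could not test.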